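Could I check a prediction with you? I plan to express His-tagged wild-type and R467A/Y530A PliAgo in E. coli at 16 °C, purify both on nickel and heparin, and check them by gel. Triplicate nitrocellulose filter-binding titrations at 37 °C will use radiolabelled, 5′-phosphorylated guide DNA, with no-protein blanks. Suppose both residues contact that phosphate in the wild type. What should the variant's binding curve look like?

Let's start with what filter binding assumes. It works best for a protein with an empty binding site that sticks to nitrocellulose and holds its DNA through a brief wash. A large Argonaute should stick well, and two alanines are unlikely to change that.

Is the site empty, though? Argonautes can carry nucleic acids out of E. coli, and the wild type might carry more, making its affinity look weaker. To hide a tenfold difference, roughly ninety percent of it would have to be blocked while the variant stayed free. Heparin favours unloaded protein, so that seems unlikely, and we can check A260/A280, which tells us what a protein gel cannot.

We also need the labelled guide below the dissociation constant. Otherwise, both proteins could simply titrate the DNA and look alike. Radiolabelling lets us work at tens of picomolar, so this is readily avoided.

Now we remove an arginine's charge and a tyrosine's hydrogen bond from the phosphate anchor. At 37 °C, each 1.4 kcal/mol lost costs about tenfold in affinity. Contacts along the rest of the guide remain, so binding should weaken without necessarily disappearing.

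We should therefore expect the variant's curve to shift right, with more protein needed for half-maximal binding and a higher apparent Kd. Severalfold to tens of fold is a rough guess, since contacts alone do not fix the size. If the curve fails to plateau, we report a lower limit on Kd, and a lower plateau could reflect faster dissociation during washing.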